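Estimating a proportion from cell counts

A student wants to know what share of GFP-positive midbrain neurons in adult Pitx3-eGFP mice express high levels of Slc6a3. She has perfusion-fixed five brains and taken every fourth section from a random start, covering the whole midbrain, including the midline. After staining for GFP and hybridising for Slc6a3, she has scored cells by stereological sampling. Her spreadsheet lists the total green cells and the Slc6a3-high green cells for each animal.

Had these counts come from dissociated, sorted cells, they would need checking against tissue. Pitx3-eGFP also marks Slc6a3-low neurons, roughly half non-dopaminergic, which isolation can turn from a small minority into a majority. Here the cells were fixed in place and individually scored, so selective recovery never had a chance to act. The ordinary estimate is appropriate. Divide Slc6a3-high green cells by all green cells for each mouse, then report the mean and confidence interval across the five mice, along with the scoring threshold. No recovery correction is needed.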